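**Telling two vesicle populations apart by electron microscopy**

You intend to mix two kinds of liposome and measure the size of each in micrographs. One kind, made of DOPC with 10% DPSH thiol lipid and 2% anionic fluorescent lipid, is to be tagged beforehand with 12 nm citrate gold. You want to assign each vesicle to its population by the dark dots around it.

Dark dots appear wherever gold lands on the grid, including beside vesicles it never bound. With this formulation, simple mixing leaves the gold free, because the negative membrane repels it in spite of the thiols.

Give the vesicles a positive charge before tagging. Either build in 25% cationic DOTAP by mass, or add HCl until the zeta potential is positive, stir with gold for 2 h and dialyze. Reserve "covalent" until you have run a thiol-free control.

Permanently positive vesicles might stick to your second population, so use acid and verify binding before combining them.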